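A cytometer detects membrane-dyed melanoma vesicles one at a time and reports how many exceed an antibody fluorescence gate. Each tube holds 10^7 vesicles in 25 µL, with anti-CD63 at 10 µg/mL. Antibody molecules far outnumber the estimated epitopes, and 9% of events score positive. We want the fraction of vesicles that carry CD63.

The score equals the fraction carrying CD63 times the fraction of those labeled above the gate, ignoring background. Calculated excess cannot guarantee that the second factor is one. With N vesicles, volume V and antibody concentration c, crowding is N/V and antibody per vesicle is cV/N. Shrinking V worsens both. Which matters is unsettled, but CD63 positivity can fall about fourfold while CD81 and CD9 hold steady, and doubling c may not help. Therefore, for each marker, compare 25 with 100 µL, lower N and raise c. Accept a condition only when none increases the isotype-gated percentage.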